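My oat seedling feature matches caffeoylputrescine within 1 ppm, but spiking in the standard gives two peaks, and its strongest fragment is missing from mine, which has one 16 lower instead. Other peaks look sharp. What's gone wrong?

Probably nothing has gone wrong with the run, and your feature is an isomer. My best bet is p-coumaroyl hydroxyputrescine, which has the same formula. Assuming positive mode, caffeoylputrescine gives a strong caffeoyl fragment at m/z 163.039, whereas coumaroyl gives 147.044. That would put the missing oxygen on the amine portion.

Cis and trans forms can also give two peaks, but their fragments should be much the same, and your other sharp peaks argue against a column problem.

1. Check the gap in your existing spectra. A difference of 15.995 means oxygen, while 16.019 or 16.031 would point to a different explanation.
2. Compare sample and standard at the same collision energy, around 10, 20 and 40 eV. Coumaroyl should also give 119.049 and 91.054. A loss of 104.095 from the precursor supports hydroxyputrescine, versus 88.100 for putrescine.
3. Look for a heavier ion that coelutes exactly, in case yours is an in-source fragment of a larger conjugate. If so, softer source settings should favour the parent.
4. Confirm with a standard of the new candidate. If none is available, alkaline hydrolysis of the collected peak should release p-coumaric acid, though locating the hydroxyl would need NMR.

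For now, report it as a putative coumaroyl hydroxyputrescine if the fragments fit, and use relative peak areas rather than your caffeoylputrescine curve.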